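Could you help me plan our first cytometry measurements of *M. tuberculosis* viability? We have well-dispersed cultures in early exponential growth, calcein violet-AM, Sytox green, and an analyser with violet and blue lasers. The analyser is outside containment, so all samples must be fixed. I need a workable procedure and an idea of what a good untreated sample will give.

Plan on about 90–95% calcein-only cells, with no more than about 5% Sytox-only. Neither the envelope nor the fixative causes much loss, so treat 60–70% as a reason to examine your gates and culture age.

1. Freshly reconstitute one calcein vial in 25 µl DMSO. Give each 100 µl of dilute culture 0.5 µl, plus Sytox to 0.2 µM, and incubate for one hour at 37°C away from light.
2. Centrifuge for two minutes at about 2,900 × g, then fix for 30 minutes in buffered 4% formaldehyde. Your facility must validate inactivation before samples come out.
3. Collect calcein with the 405 nm laser and 450/50 filter, and Sytox with 488 nm and 530/40.
4. Use unstained cells for the calcein cutoff, but fit the Sytox limit around the complete live population in a dual-stained, untreated tube. Ordinary unstained quadrants can count its background as damage.
5. Locate dead cells with a dual-stained, heat-killed tube, and check spillover with single stains.

The benchmark has a narrow basis, one laboratory's H37Rv, so test your setup with known proportions of killed cells.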